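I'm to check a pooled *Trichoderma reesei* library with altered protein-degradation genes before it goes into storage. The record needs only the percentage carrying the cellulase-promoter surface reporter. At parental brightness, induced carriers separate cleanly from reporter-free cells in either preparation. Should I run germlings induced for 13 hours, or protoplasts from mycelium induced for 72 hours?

The quick option looks at modified cells before they're working hard, when advantages can hide. Colon cell sheets on an ordinary membrane look fine until oxygen loss and bacteria reveal the worth of a better support. Here, improved secretors may look just like the parent as germlings, probably because degradation matters only under heavy secretion. If I were hunting them, I'd want the late protoplasts.

That masking may well happen in my sample, but it could mislead me only if I needed to tell better from ordinary. A hypersecretor glowing at parental brightness still counts as a carrier, so my percentage is unchanged.

Germlings it is. I'll induce for 13 hours in 2% lactose and 0.003% sophorose, gate against reporter-free cells, and record the positive fraction.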